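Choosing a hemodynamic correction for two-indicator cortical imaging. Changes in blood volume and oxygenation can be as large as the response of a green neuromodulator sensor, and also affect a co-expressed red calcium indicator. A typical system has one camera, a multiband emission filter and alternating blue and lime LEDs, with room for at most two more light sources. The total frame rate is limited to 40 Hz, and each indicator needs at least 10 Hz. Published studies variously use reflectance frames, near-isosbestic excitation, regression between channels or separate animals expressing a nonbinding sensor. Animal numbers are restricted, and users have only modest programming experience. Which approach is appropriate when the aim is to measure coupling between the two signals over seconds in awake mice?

Use both spare positions for reflectance, at about 530 and 625 nm, and apply a modified Beer-Lambert correction. Blood affects both indicators on the timescale you care about and can create apparent coupling, so it needs an independent measurement.

Cycle through blue, lime and the two reflectance LEDs at 40 Hz, giving 10 Hz each. Start with exposures of 10 to 20 ms, lighting LEDs only while all camera rows are exposing. Before buying, check that both wavelengths pass your emission filter. Mount the LEDs obliquely to avoid glare, and keep images near half saturation.

Crosstalk through the multiband filter can also mimic coupling. Lime LEDs have a secondary peak near 425 nm that can leak through their excitation filter and excite the green sensor, so add a 450 nm longpass unless your optics already block violet. The leak depends on the setup, so check by imaging a green-only sample with and without the longpass. Blue light also excites the red indicator. Measure that fraction in a red-only sample and, if it matters, subtract it using the clean red frames before computing ΔF/F.

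Subtract dark frames, register, and interpolate the channels to common time points. Then estimate oxy- and deoxyhemoglobin changes and correct each indicator for its own excitation and emission wavelengths. This takes only a short script using published extinction coefficients and path lengths (Ma and colleagues, 2016, is a good starting point). Vary the path lengths by about 20% to check that your conclusion holds.

The alternatives have narrower uses:

- Pixelwise regression on both reflectance channels is the easiest fallback if vessels remain visible, but can remove real activity that correlates with blood flow.
- A single 530 nm reflectance channel allows about 13 Hz, but misses oxygenation changes.
- Near-isosbestic excitation at 405 to 415 nm works reasonably for GCaMP, but neuromodulator sensors have different isosbestic points, and it won't correct the red channel.
- Regression between fluorescence channels suits an inactive reference fluorophore. Here it would remove the coupling you want to measure.
- A nonbinding sensor tests the correction but cannot correct another animal's data. I'd use two or three mice, co-expressing the red indicator, to see how much false coupling survives.

If you can't spare those mice, block the sensor with an antagonist in existing animals, remembering that this can also alter activity and vessel tone. Record movement and pupil size throughout, because arousal can drive both signals, and report cross-correlations before and after correction.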